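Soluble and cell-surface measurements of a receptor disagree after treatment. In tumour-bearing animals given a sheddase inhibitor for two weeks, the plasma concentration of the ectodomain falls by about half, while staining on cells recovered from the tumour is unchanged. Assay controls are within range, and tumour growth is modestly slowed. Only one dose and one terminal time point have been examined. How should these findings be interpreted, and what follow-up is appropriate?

The findings are compatible, and most likely reflect partial inhibition of shedding without a measurable rise in surface receptor. Plasma ectodomain reflects release from the whole body, whereas surface levels also depend on synthesis and internalisation. If only a small fraction is normally shed, or the retained receptor is degraded, staining will barely move. Ligand engagement and cytokines within the tumour may also hold it down, so unchanged staining there does not show that the inhibitor failed.

Three alternatives deserve checking. The plasma fall may come mainly from normal tissues, with little inhibition in the tumour. Dissociation may erase a real difference through epitope digestion or shedding after the drug washes out. Smaller tumours may also release less, so plot plasma concentration against tumour weight first. The slower growth cannot yet be attributed to this receptor, because sheddases have many substrates.

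The most useful follow-up is a short study in size-matched tumours, using vehicle and three doses, with about five animals per group at each time. Sample near peak and trough after three days, before sizes diverge. Measure tumour drug levels, plasma ectodomain, and full-length and cleaved receptor in snap-frozen tissue. Keep inhibitor in all dissociation buffers, compare flow with staining of intact sections, and include tumour-free animals to gauge the host contribution. If circulating cells shed the receptor, stain them too. With NK cell CD16a during opsonising antibody treatment, protection can be visible in blood but not in the tumour, though other receptors may differ.

Reduced tumour cleavage with unchanged staining would support compensatory turnover, while unchanged cleavage would suggest inadequate exposure or another protease. Linking the receptor to growth would then require a knockout or cleavage-resistant version.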